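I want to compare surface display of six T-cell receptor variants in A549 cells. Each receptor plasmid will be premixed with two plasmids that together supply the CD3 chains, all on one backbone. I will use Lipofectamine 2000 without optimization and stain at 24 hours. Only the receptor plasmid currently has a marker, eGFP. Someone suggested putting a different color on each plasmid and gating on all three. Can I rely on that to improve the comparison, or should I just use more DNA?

You can use it to identify cells that detectably express all three plasmids. Whether it will rank your variants any better than eGFP alone is less certain, and your first run should check that.

Without the extra colors, you would be counting cells whose CD3 expression is unconfirmed. Under your conditions, only about half of expressing cells show all three plasmids. Surface display requires CD3, so poor staining in a green cell need not reflect the variant. It is possible that some cells lacking a color still make a little of that plasmid's product. More DNA and lipid will not raise the triple-positive share, although extra DNA is useful in electroporation.

Here is the plan.

1. Keep eGFP on the receptor plasmid, and put eCFP and mCherry on the CD3 plasmids. Choose a far-red antibody for the surface stain.
2. Transfect 2 µg of total DNA per million cells, with the same plasmid ratio for every variant.
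3. Prepare single-plasmid transfections and an antibody-only reference for spectral unmixing.
4. Prepare three controls, each lacking one plasmid, and set that plasmid's gate on its control. Expect each reporter in the full mixture to have about half the brightness it has alone.
5. Run a pilot with a reference receptor and a couple of variants. Among live, single eGFP-positive cells, measure the share also positive for eCFP and mCherry. Compare surface staining under the green gate and the triple gate.
6. Size the main experiment from the measured triple-positive fraction. As a starting estimate, 10,000 complete cells will take about 20,000 expressing cells per variant.

If the pilot shows that green cells are complete often enough for the differences you need to resolve, you can keep the simpler gate. Otherwise, compare all six variants by median surface staining within the triple-positive population.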